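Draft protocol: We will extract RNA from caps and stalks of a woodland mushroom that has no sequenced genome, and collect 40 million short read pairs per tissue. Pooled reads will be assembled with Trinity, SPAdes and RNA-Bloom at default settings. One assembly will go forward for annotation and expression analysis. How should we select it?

Comments: With no truth to compare against, selection will rest on an indirect reading, and one reading hides how far another would differ. In PCR sizing of long DNA repeats, convincing peaks move between reactions, possibly because few templates amplify.

Here the thing to vary is the score, since its preferences survive any rerun. RSEM-EVAL tends to follow completeness, accepting duplicates and misassemblies despite its size penalty. TransRate prefers lean, correct contigs, even fragmented ones. You could unknowingly select for either inflated or broken gene sets.

Either score alone can all but fix the winner. Findings vary between labs and come mainly from animals and plants, so test this in your fungus:

1. Apply a 200-base contig minimum, run both scores with identical reads, and compare rankings.
2. Run the conserved-gene check BUSCO, recording single-copy, duplicated, fragmented and missing fractions separately.
3. Count known proteins nearly spanned by one contig.
4. Drop incomplete or fragmented candidates, take the least duplicated of comparably complete ones, and report both scores.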